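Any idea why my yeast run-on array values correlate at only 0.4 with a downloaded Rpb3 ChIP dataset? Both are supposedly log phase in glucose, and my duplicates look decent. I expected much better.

My best bet is a systematic difference in what the two datasets measure per gene, especially a length or probe bias, which duplicates would reproduce perfectly. That said, 0.4 across methods and labs doesn't mean your run-on failed. ChIP sees all bound polymerase, while run-on sees only polymerase able to elongate.

Normalize to a genomic DNA hybridization if you haven't, without also dividing by length. Recalculate ChIP as mean enrichment over input across your actual probe coordinates, since promoter windows or summed reads aren't comparable. Then convert both to log2 z-scores and fit a lowess curve against gene length for each, fitting whole-ORF and partial probes separately. Run-on label can be skewed toward 3′ ends, inflating short genes on some arrays even after normalization. A steeper fall than in ChIP, or an extra step where the probe design changes, points to this bias. If you see either, subtract the gap between the curves (run-on minus ChIP) from your run-on scores and see how much the correlation improves.

Next likeliest is noise from weak genes. Most yeast genes carry very little polymerase, so both assays are near background for much of the genome. Use Spearman correlation, drop saturated and near-background spots, and look at the scatter. A shapeless cloud at the bottom with agreement among strong genes is reassuring. Exclude dubious ORFs, Ty elements and close paralogs too, because double-stranded probes can't assign their signal cleanly.

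Third, the cells may have differed at harvest. Spinning and washing before a run-on can disturb growth and stress genes within minutes. Color ribosomal protein and stress genes on the scatter. If they move in opposite directions, compare strain, medium and OD, and shorten your handling. An offset in ribosomal protein genes alone could reflect a real difference in the fraction of active polymerase.

If none of that explains it, compare both datasets with a second Pol II ChIP and with NET-seq or 4tU labeling data, as the download may be the weak one. If yours is the outlier, do Rpb3 ChIP-qPCR on about a dozen genes of varied length and signal, using half of the same culture you take for the run-on.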